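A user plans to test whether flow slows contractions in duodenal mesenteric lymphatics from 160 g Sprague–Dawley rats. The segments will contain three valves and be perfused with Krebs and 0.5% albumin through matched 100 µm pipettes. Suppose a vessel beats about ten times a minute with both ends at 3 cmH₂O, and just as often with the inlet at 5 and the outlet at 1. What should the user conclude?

The usual course is to score the vessel as insensitive to flow, but that overlooks its length. Under these conditions, roughly nine in ten segments with three or four valves fail to respond. The likely cause is that their higher resistance leaves too little shear to release much nitric oxide.

Check that vessel's endothelium with 1–10 µM acetylcholine, which normally cuts frequency by about a third. Then change the preparation:

1. Mount a two-valve segment without supplements, and equilibrate it for 45–60 minutes at 3 cmH₂O and 37°C.
2. Apply 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Most such segments slow, to roughly half their rate at 5/1, though this varies.
3. Return to 3/3 for up to ten minutes, and require at least 75% of baseline amplitude.
4. Repeat after 20–30 minutes in 100 µM L-NAME, which abolishes the response.

Reserve 1 mM luminal L-arginine for work that needs long segments, since it often defeats that blockade. For this question, base your conclusion on the two-valve recordings.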